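A hasty reader takes decisive statistical support for weak gene flow between two species as final. Yet with one sequence per species, that support can vanish when more species enter the analysis, even though several small subsets agree. Poorly estimated population sizes are one possible reason.

Likewise, a chemist can calculate the magnetic shielding of a ring in an excited hydrocarbon, pass the usual spin check, and call the ring antiaromatic, when another method would call it nonaromatic. The cause is unsettled. In both cases, the internal checks leave an influential choice untouched.

Exercise.

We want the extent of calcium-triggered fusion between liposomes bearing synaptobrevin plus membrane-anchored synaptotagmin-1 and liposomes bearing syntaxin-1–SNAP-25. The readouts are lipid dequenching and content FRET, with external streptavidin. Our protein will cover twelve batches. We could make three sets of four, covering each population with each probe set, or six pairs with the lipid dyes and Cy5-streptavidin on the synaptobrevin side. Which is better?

Solution. Six identical pairs would sharpen the estimate while never varying the placement of the probes, and an unvaried choice contributes nothing to the error bar, however much it affects the answer. Placement corresponds to the species list or the quantum method, though only the logic is shared. We could end up precisely measuring a property of our labeling.

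With the soluble C2AB fragment of synaptotagmin-1, both lipid and leakage-protected content signals can be strong in the six-pair arrangement and much weaker in reverse. The anchored protein is untested, so an inflated impression of fusion is a suspicion to check.

Choose the three sets of four. Load each content probe at 4 µM, and confirm that corresponding batches agree in size, lipid concentration, protein incorporation and probe spectra. Run both orientations side by side and report them separately. Interpret calibrated amplitudes as fusion only if the orientations agree within preparation variability.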